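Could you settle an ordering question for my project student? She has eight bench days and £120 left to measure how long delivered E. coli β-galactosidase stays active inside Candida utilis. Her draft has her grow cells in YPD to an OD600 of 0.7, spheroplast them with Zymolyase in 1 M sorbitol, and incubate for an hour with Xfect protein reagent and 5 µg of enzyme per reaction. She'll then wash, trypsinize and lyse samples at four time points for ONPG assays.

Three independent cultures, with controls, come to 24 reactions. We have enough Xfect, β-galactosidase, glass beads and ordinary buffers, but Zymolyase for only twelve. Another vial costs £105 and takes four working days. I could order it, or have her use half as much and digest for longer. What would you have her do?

Half the Zymolyase would cover 24 reactions, but let's look at what a longer digest does. The preparation contains protease as well as glucanase, and carryover could attack our enzyme or the delivery reagent. Washing should largely deal with that. It won't undo the stress of losing the wall and sitting in sorbitol, which could alter protein turnover, the very thing we're measuring. A new vial leaves that problem in place and takes nearly all her money.

So do we need to remove the wall? We don't for lysis, because she has glass beads. For delivery, the wall is a real concern, since β-galactosidase is a tetramer of about 465 kDa. But Xfect uses a cell-penetrating peptide, and cationic peptides can also bind the negatively charged yeast wall and increase its permeability. Her cells will be growing actively, when walls are relatively porous. That doesn't guarantee entry, but it makes intact cells worth trying with reagents we already own.

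The same binding could fool us by holding enzyme in the wall, where trypsin may not destroy it. We therefore need activity that appears only when cells are broken. Background from the yeast itself should be low, and her controls will reveal it. Trypsin carried into the lysate should be minor after washing.

Can we afford to try? If she has a result on day two, a vial ordered then arrives around day six, and she can meanwhile run twelve reactions with the untouched stock. That is tight but recoverable.

I would hold the order and have her try intact cells first, with and without Xfect, comparing bead-lysed and unbroken portions after trypsin. If lysis reveals clear Xfect-dependent activity, she runs all 24 that way, and otherwise we order on day two. I'm unsure that delivery will be sufficient, but confident this is the best use of her first two days.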